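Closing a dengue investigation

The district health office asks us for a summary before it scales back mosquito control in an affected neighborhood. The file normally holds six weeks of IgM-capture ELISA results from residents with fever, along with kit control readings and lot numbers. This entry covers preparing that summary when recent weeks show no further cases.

1. Check that each run included an independently confirmed dengue IgM serum that read positive, especially after a lot change. Kit controls may be biotinylated IgM, which develops color even when the antigen or detection antibody is dead.
2. Mark negatives from all other runs as unverified, because reagent failure can look exactly like the end of an outbreak.
3. Repeat those specimens beside known weak positive and negative sera. A weak positive exposes partial sensitivity loss too.
4. Write the summary only from runs that detected the known positive, so that mosquito control is not withdrawn over missed cases.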